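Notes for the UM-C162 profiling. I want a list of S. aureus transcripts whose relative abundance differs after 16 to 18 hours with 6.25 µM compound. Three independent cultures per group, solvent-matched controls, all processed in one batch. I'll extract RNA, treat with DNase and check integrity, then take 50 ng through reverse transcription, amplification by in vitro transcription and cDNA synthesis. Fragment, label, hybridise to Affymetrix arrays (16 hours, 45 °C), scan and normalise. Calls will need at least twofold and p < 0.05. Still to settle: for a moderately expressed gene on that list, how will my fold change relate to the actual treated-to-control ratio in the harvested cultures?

Your array responds to labelled cDNA bound at each probe, so amplification efficiency and probe affinity both affect the signal. Could they manufacture a difference? They depend mainly on sequence, and you are comparing the same sequence in samples processed together, so they largely cancel. Amplification by in vitro transcription is approximately linear, and 50 ng is enough to make sampling noise small for a moderately expressed gene. If the compound did nothing to that transcript, you would expect a ratio near one, with a consistent twofold artefact unlikely.

Background and cross-hybridisation add signal to both groups, while saturation caps it. These mostly shrink real differences, and matter least in the middle of the range. Normalisation could shift ratios if much of the transcriptome moved in one direction, but that chiefly affects claims about copies per cell, and you are asking about relative abundance.

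Your fold change should therefore have the right direction and approximate the true ratio of relative abundance, probably understating it somewhat. As a rough illustration, a measured threefold change might reflect a real three- to fivefold change. Genes just over your cutoff may have been helped across by noise, so use RT-qPCR wherever the exact size matters.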